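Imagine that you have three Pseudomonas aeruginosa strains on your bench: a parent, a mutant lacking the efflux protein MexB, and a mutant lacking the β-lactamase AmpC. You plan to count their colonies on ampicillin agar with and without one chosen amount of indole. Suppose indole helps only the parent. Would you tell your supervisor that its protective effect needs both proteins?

You would be wrong on both counts. On ampicillin agar, each of these P. aeruginosa mutants misses protection at one indole concentration and gets it at another. The efflux mutant actually responds to less indole than its parent, for reasons still unresolved, so search downward as well as upward.

Give all three strains comparably inhibitory ampicillin doses. Test 0, 0.25, 1 and 2 mM indole plus your original amount, always with antibiotic-free controls. Divide each ampicillin count by its control. When any dose reproducibly raises that fraction above the indole-free one, tell your supervisor that the protein is not strictly required.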